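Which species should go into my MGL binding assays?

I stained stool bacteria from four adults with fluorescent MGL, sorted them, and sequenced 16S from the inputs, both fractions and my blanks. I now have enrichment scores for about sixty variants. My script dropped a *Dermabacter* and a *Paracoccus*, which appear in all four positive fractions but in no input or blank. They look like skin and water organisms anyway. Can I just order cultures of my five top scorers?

Best answer: Order those two as well. Sorting can concentrate a rare binder until it becomes detectable, and even a stray skin cell may be collected because MGL binds it. Recurrence across donors with clean blanks justifies a test, though it guarantees nothing. Keep both unscored, because any pseudocount replacing the input zero would determine their rank. Stain pure cultures at your sorting concentration, and require the signal to fall with 100 mM GalNAc and, separately, 10 mM EGTA. If it does, report binders detected only after sorting. Whether they inhabit your donors needs separate evidence.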